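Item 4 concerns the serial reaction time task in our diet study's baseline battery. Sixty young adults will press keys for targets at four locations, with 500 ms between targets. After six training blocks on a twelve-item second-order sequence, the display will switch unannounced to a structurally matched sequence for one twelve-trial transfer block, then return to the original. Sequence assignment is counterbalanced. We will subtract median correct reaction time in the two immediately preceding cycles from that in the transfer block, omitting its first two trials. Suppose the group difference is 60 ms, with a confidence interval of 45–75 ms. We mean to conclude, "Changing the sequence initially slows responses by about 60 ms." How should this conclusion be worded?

The usual transfer comparison uses long blocks and is meant to show that people have learned a particular sequence. It works because the two sequences are equally difficult, because the participants' general condition is similar on both sides of the switch, and because there are enough trials to give a stable estimate. Your transfer block is much shorter than usual, so it helps to check which of these features survive.

Equal difficulty is covered by structural matching and counterbalancing. In a second-order sequence, the previous two locations predict the next, so the first two transfer trials have a context partly inherited from the old sequence, and omitting them is sensible. General condition should also be comparable, since the baseline comes immediately before an unannounced switch. Practice and fatigue have very little time to change responding by anything approaching 60 ms.

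The trial count deserves a closer look. A median of at most ten correct responses is noisy, which would matter if you were ranking individuals. You are describing a group of sixty, however, and that noise is already reflected in the confidence interval. Because reaction times are skewed, a median of ten tends to run slightly higher than a median of twenty-four, but the expected difference is only a few milliseconds.

Finally, consider what the sentence claims. Some slowing could reflect surprise, or caution after an error, and the 500 ms interval allows conscious anticipation. These would complicate a claim about purely implicit learning, but they are all ways in which changing the sequence slows people down. Likewise, one cycle cannot show how long the cost lasts, and the word "initially" already respects that limit.

Keep the conclusion as worded, with the interval attached: "Changing the sequence initially slows responses by about 60 ms (confidence interval 45–75 ms)." I am confident that the design supports this statement.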